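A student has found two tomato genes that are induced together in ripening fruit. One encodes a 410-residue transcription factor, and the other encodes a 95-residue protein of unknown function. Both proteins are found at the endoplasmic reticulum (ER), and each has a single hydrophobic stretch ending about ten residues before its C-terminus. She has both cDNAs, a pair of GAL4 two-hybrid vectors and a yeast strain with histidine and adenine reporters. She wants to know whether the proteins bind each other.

Her primary constructs should be the full-length proteins, with anchor deletions tested beside them. Both are tail-anchored, meaning that a cytosolic body is held by one helix within roughly the last 40 residues. Cloning only the soluble bodies seems sensible for a nuclear assay, but the anchor region may form the binding surface or position the partners, so its removal can erase the signal. Anchored fusions can activate GAL4 reporters selectively, although how they reach them is unknown.

1. Predict the topology. The procedure does not cover multipass proteins or luminal binding domains.
2. Clone each gene through its native stop codon, removing only a cleavable signal peptide, if present. Fuse the GAL4 domains to the N-terminus, making each protein as bait and as prey.
3. With one extra reverse primer per gene, make four matching constructs that stop just before the helix.
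4. Test both proteins intact, each singly truncated, and both truncated, in both orientations. Score these eight pairings on histidine selection and the stricter adenine selection.
5. Include empty vectors, an unrelated tail-anchored ER protein and, ideally, a close relative. Soluble controls cannot reveal sticky helices.
6. Check expression by immunoblot.

If only anchored pairs grow, with negative controls and expressed deletions, the signal requires the anchor region. This does not prove that the helices touch, since deletion also changes localization. Growth of the doubly truncated pair shows that the cytosolic domains suffice. Growth with the unrelated protein suggests stickiness. If nothing grows, binding remains possible, and split-ubiquitin is a reasonable next assay.

To map binding, trim from the N-terminus, keep the anchor and repeat the controls. Confirm positives in plants by co-localization and reciprocal co-immunoprecipitation, comparing N-terminally tagged proteins with and without anchors.

The supporting evidence comes mainly from one plant transcription factor family, so anchor dependence must be tested for each new pair.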